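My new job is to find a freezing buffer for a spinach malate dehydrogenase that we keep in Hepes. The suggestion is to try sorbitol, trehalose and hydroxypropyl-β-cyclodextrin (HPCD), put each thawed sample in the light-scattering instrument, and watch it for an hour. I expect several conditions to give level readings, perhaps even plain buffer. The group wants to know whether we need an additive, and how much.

Above all, I need to spin the thawed samples and measure what remains dissolved. A level reading could just mean that the aggregates finished growing before I started looking. Bovine glutamate dehydrogenase in phosphate can be almost entirely precipitated behind a flat trace at 1 mM HPCD, and needs 75 mM for protection. Hepes is no guarantee either, since another enzyme in that buffer can lose around two-fifths with no additive and hardly any drift. Neither is my enzyme, but both give me reason to check.

First I'll prepare plain buffer and each additive at 0.3, 1, 10, 50, 75 and 100 mM, adding 200 mM for sorbitol and trehalose. The series must include whichever dose first levels the trace. The bottom end deserves its tubes, because submillimolar HPCD does help some proteins.

Next I'll split each mixture, freeze one half as we would the stock, and keep the other unfrozen. After thawing, I'll centrifuge both alike and read the supernatants at 280 nm against their own buffers. The precipitated fraction is 1 − A/A₀, with the thawed reading as A and its unfrozen partner as A₀.

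I can still run scattering on an unspun portion. I'll look at radii from the very first reading for a population sitting near a micron. I won't take comfort from the number-weighted display, because small particles dominate it even after heavy loss.

Then I need to know what state the soluble enzyme is in. Our benchtop centrifuge can leave small aggregates behind, so the best candidates get sedimentation velocity and an activity assay. I'll check folding by calorimetry too, since high HPCD can slightly lower an enzyme's melting temperature.

I'll recommend the lowest dose, zero included, that leaves no precipitate and returns active enzyme of the right size.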